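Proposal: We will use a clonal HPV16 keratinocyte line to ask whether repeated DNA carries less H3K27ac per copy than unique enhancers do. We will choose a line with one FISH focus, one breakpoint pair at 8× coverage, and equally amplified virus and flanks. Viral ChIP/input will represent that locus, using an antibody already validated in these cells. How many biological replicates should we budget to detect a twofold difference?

Review: Antibody specificity would be most reviewers' concern, but your validation answers it. Mine is that a sequence which could occur in several places is standing in for one place. An assay that cannot tell identical copies apart reports their average, and replication only makes that average more precise.

Your viral primers will read the mapped virus-host array together with any virus-only tandem array. The latter can go unnoticed, probably because it offers shallow sequencing only two host junctions, while FISH can merge neighbouring signals or lose faint ones. If such copies are present and silent, they will dilute the enrichment, and you could report that repetition suppresses acetylation at a locus that is really highly active.

Your selection criteria, even taken together, do not show that all copies occupy one array. Please divide them among arrangements before fixing the replicate number. At the passage intended for ChIP, run a viral-probe Southern with a non-cutter to check for episomes, and a single cutter to distinguish 7.9 kb units from junction bands. The junction bands' fraction of the signal approximates the fraction in alternating repeats. Compare that allocation with two-colour fiber-FISH, scoring about a hundred virus-positive fibers whether or not they carry flanking signal. Then base the replicate calculation on the variability of junction-spanning and flanking amplicons, and describe viral enrichment as an average across all arrays.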